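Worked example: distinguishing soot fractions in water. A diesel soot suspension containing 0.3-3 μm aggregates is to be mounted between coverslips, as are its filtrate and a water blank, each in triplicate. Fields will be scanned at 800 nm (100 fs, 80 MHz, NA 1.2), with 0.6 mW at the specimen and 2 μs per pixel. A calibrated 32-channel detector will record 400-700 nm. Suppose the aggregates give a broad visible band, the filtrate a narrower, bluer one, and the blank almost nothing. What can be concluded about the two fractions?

Our detector counts visible photons whatever their origin, so let's ask whether the broad band could just be hot soot glowing. At 0.6 mW and 80 MHz, each pulse carries 7.5 pJ. Spread over roughly 0.3 square micrometres, that is about 2.5 mJ/cm². With soot absorbing roughly 5 m²/g, we get a jump of around 100 to 200 K per pulse.

Does that accumulate? We deliver 160 pulses per pixel, but the primary particles shed heat to water in around a nanosecond or less, against 12.5 ns between pulses. A whole aggregate cools more slowly, and absorbing 0.1 to 0.3 mW would warm it by very roughly another 30 to 100 K. We might get an occasional bubble on a large clump, but visible incandescence needs something like 2,000 K or more. We are well short, and there is no tissue here to damage. A thermal glow would climb steeply towards the red and collapse when we lowered the power slightly.

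What else could give the filtrate's band? Water's Raman scattering lies mainly in the infrared with this excitation, and the dark blank rules out much contribution from the glass, water or laser leakage. Filter leachate would have to rival the soot's own extractable aromatics, which is unlikely with a rinsed filter, and passing the blank through one would cover it. If nothing luminescent had passed from the soot, we would expect the filtrate to look like that blank.

We can therefore conclude that the two fractions have distinguishable emission under these conditions. The aggregates give broad luminescence typical of carbonaceous particles, while the filtrate contains bluer emitters, plausibly aromatic organics or very small carbon particles. The spectra serve as fingerprints for the fractions, although they do not separate dissolved from colloidal material or give relative masses.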